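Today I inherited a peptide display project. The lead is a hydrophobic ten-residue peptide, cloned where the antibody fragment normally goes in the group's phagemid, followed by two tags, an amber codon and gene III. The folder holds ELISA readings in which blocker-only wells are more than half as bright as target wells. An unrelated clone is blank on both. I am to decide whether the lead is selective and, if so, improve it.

These readings arise when virions stay in a well through washing, whatever holds them there. Mine carry the peptide attached to some 25 residues of tags and spacers, and that pairing can stick to blocked wells even if the peptide is selective. The blank clone tells me only that the vector does not stick unaided. Decoy proteins would leave the pairing intact, so I need to keep the peptide and change the linker.

First, I will use inverse PCR to remove the tags and amber codon, leaving signal peptide, lead, three alanines and p3. My anti-phage antibody needs no tag. I will resist adding a flexible linker, and extend the spacer only if target binding disappears.

Next comes the deciding experiment. I will bring old and new phage to equal virion concentrations and run dilution series on target and blocker-only wells, alongside peptide-free phage from both vectors. If background drops and target binding holds, I keep the lead and move to the short vector. If background stays, I look for binding to plastic or blocker ingredients. I cannot assume the outcome, since support is limited to one peptide, one vector and milk, and the cause could be length, tags or the amber codon.

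If the lead passes, I will fix its essential residues and randomize the tolerant ones. The first residue stays constant, glycine if tolerated, to limit signal cleavage bias. I will run two independent selections of one round each to limit growth bias, then deep-sequence input and eluates. Each whole peptide gets ranked by eluate frequency divided by input frequency.

Hits that recur still need an ELISA, because enriched clones can bind poorly. Last, I will test synthetic versions on the final support, including the original lead, since a new format can reverse the order.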